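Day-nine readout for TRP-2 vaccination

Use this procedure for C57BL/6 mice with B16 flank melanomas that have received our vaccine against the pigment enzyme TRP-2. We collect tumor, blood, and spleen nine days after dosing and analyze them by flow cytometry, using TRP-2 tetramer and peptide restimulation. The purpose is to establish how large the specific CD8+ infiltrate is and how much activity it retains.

The customary report gives IFN-γ producers as a share of tetramer-positive cells, but here the tetramer may miss more cells than the cytokine assay does. Strong stimulation can reveal impaired cells that never stain.

1. Draw blood, then perfuse, so circulating cells do not contaminate the tumor.
2. Divide every sample. Use unstimulated cells for tetramer, because activation lowers receptor levels. Incubate the rest for five hours with 1 µg/mL peptide, with brefeldin A for the last four.
3. Include CD3-dim and CD8-dim events, because responders downregulate both.
4. Subtract background and calculate tetramer % ÷ IFN-γ %. Suspect undercounting if tumors fall below one while blood stays close to it. Never report the reciprocal as percent functional.
5. Test tenfold peptide dilutions, normalized to a top dose on the plateau. Depressed midrange responses expose low avidity.
6. Compare IFN-γ intensity, TNF-α, and CD107a in responders against spleen, since blood can also be impaired.
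7. Digest some spleen like tumor to check for processing damage. Evidence for the gap is limited, so verify it in each cohort.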